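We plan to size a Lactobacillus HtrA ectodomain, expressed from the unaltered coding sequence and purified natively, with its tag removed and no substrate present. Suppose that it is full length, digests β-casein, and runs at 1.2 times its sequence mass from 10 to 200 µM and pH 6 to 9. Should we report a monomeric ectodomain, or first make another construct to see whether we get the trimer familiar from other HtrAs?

Best answer: An unexpected subunit count from a recombinant protein makes me ask whether something engineered for convenience has changed the behaviour under study. In HtrA work, the suspect is the catalytic Ser→Ala mutation used to stop self-digestion. By an unknown mechanism, it can make a monomeric ectodomain purify largely as hexamers. Even removing bound ligands can't exclude its influence, so only wild type can establish the resting state.

That problem requires the mutation, and your sequence is unaltered. You would already be measuring intact, active enzyme. A ratio of 1.2 suits a flexible monomer, and other Gram-positive ectodomains also run as monomers, so the missing trimer is no sign of damage.

Take your first option. Report that the soluble wild-type ectodomain is monomeric by size exclusion, and give the concentration and pH ranges.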